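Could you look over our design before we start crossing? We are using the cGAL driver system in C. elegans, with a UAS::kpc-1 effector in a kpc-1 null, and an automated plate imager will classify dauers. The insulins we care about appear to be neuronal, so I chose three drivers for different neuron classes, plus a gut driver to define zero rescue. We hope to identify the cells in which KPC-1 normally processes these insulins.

Change your zero first. In insulin-dependent dauer formation, a convertase supplied by gut can rescue as well as one supplied by neurons, possibly through secretion. Subtracting the gut result could erase a real effect. The evidence is slim, and other labs see neuron-restricted rescue of other traits for reasons nobody knows, so let your own panel decide.

1. Cross in a daf-28 deletion. A convertase mutant alone may look normal, probably because both activating and inhibiting peptides are lost.

2. Locate KPC-1 and each insulin separately, using reporters that preserve genomic context.

3. Keep the neuronal and gut drivers as experimental groups, and add one for a tissue where you detect no KPC-1. Use non-transgenic siblings as negatives, and include effector-only animals to catch leakiness.

4. Convert the imager's dauer frequencies to (M − T)/(M − B). M is the double mutant, T is that mutant carrying driver and effector, and B is daf-28 alone. Measure expression before naming a best driver, since their strengths differ.

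5. Check driver specificity with something that stays in its cell, such as the receptor DAF-2 in a daf-2 mutant. Rescue confined to one tissue argues against leaky drivers.

6. Delete the candidate insulins to see whether distant rescue depends on them. Blot tagged insulin from rescued worms beside enzyme-null and uncleavable controls. Run reducing and non-reducing gels, because a terminal tag on a reducing gel can hide a failed distal cut.

7. Excise endogenous kpc-1 from each candidate tissue in the daf-28 background, and repeat the key rescues with single-copy promoter fusions.

Give the last step priority, because amplified expression can make a tissue sufficient even when it normally contributes little. Excision identifies the necessary source of enzyme. The place of cleavage will remain open, as processing outside cells is still an inference.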